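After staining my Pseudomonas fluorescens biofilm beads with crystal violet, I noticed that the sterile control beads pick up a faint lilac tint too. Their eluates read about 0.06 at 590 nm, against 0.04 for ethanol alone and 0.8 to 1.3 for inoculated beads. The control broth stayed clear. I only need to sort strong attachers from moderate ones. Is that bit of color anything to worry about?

No, that faint tint is normal. Crystal violet sticks a little to bare beads and adsorbed medium components, and the clear broth gives you no reason to suspect contamination. Your controls are only 0.02 above ethanol, while your weakest sample is more than 0.7 above the controls, so the background won't affect your sorting.

Subtract the mean sterile bead reading, about 0.06, from each sample. That already includes the ethanol, so don't subtract both. Keep two or three sterile beads in each run, with the same rinses and elution volume, and rank strains on their averages across independent cultures. If your strongest attachers bunch together near the top of your reader's linear range, dilute those eluates and the blank twofold in ethanol and reread.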